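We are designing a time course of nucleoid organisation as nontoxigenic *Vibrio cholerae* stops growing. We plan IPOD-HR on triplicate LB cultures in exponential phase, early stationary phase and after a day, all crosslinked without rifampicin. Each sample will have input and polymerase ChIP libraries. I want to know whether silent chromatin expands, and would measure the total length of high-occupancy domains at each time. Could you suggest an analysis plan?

Your baseline, exponential growth in rich medium without rifampicin, is the very condition in which a *V. cholerae* strain is known to show two kinds of quiet domain. Positive ones are relatively GC-rich and enriched for metabolic genes. Negative ones are AT-richer, include acquired DNA and often overlap H-NS sites. Your total would omit the second kind. Signal also varies with locus and treatment, so your strain and the stationary samples need their own assessment. If a quiet region changed sign, you could mistake it for newly silenced DNA.

1. At every time point, call extended enriched and depleted domains as separate sets. Continue with both even if familiar silent islands become positive.

2. Give most of your attention to validating the depleted set, working outward from known silenced islands. Put each replicate's score before polymerase subtraction beside the matching input and polymerase profiles. A region qualifies as a candidate when it is consistently negative, has solid input coverage and carries little polymerase. Protein binding remains a separate question even then. If any requirement fails, leave the region out of the total and make no binding claim from its score.

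3. For each time and class, compare AT content with the genome lying outside both sets. Generate 1,000 rearrangements of domain positions with the same number and lengths, barring overlap with the other class.

4. Bring in silencer ChIP-seq and polymerase occupancy from deletion strains wherever they exist, ideally for the same growth phase. Keep the wild-type coordinates and review each domain. Loss of *hns* increases polymerase in a portion of both classes while the typical domain stays unchanged, so attribute a domain to H-NS only with such independent support.

Plot positive and qualifying negative domain lengths as two curves, and track sign changes locus by locus. Count a region towards candidate expansion only when it enters a quiet domain after previously belonging to neither class.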